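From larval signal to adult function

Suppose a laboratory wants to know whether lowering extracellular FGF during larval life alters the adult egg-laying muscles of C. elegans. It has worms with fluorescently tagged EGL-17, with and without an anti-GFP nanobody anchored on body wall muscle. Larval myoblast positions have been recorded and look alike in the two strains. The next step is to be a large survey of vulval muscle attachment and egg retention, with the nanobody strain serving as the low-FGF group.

The survey depends on the low-FGF group really having less FGF. The muscle nanobody trap that works for Wnt fails to capture visible EGL-17::YPET, despite a compatible tag. Normal adults could thus suggest robust development when the supply was never reduced. Establish capture and depletion first, using the ligand's receptor as the binder.

1. Select EGL-15(5A), which EGL-17 requires. Isoform 5B mediates LET-756 signalling.
2. Insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour with Cas9 and a self-excising cassette. Cross it to the tagged ligand strain, adding Phlh-8>2x mTurquoise2::PH for myoblast outlines.
3. Verify capture by spinning disk. Subtract gut autofluorescence using a channel with 445 nm excitation and emission near 642 nm. Muscles near the source should carry ligand only in sink animals. This is established for mNeonGreen, and other tags need confirming.
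4. Stage larvae by the gonad or vulva and score both myoblasts after migration. Normal cells centre over the uterine cells and P6.p. Expect about half to be misplaced, usually posteriorly.
5. Quantify ligand within myoblast outlines in z-projections, ideally with a photon-counting camera. Include only correctly positioned cells in both groups, since distance alters uptake. Compare matched stages by Mann–Whitney test, expecting reductions at the one-cell and eight-cell stages.
6. Recover scored larvae individually and assess their adult muscles and egg retention. Analyse animals with misplaced myoblasts separately, because a muscle built in the wrong place may fail for that reason alone.

The larval behaviour of this sink does not establish what happens in adults, so step 6 needs its own matched controls. Inspect the body wall muscle too, as an intact receptor might signal or bind other ligands. Finally, describe the animals as partially depleted. Normal adult muscles would show tolerance of the measured larval reduction, but would not show that FGF is dispensable.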